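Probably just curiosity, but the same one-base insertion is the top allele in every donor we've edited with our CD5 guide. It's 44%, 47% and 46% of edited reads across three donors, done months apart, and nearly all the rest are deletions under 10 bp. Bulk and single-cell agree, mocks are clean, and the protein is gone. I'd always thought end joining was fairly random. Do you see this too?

Yes, this is widely seen, and nothing is wrong. Repair of a Cas9 cut depends strongly on the surrounding sequence, so each guide gives a characteristic set of alleles that reproduces well across donors.

A dominant one-base insertion is a classic outcome. Cas9 sometimes leaves a one-base overhang, which is filled in and ligated, duplicating the fourth base upstream of the PAM. This is especially common when that base is T or A. The short deletions come from limited end trimming, sometimes guided by microhomology.

For your curiosity, check whether the inserted base matches that position, or put the target into inDelphi or FORECasT and compare its prediction. The proportions may differ somewhat because cell type matters too.

The insertion causes a frameshift, which fits your protein loss, so keep using the guide. That steady 44 to 47% also makes a handy benchmark when you change reagent lots or protocols.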